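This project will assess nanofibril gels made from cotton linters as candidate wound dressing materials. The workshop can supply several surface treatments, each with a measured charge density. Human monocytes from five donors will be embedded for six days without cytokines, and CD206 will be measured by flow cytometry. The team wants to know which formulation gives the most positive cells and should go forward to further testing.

The primary factor will be the identity of the surface group. We will not pool gels as "anionic" or rank them by charge density, because similarly charged fibrils can differ twofold or more in CD206 induction. Phosphate will be the lead candidate, with carboxylate, sulfate and unmodified fibrils as comparators.

Modified gels will have similar substitution. Phosphorylated gel will start at 0.5%, and comparator solids will be adjusted to match its storage modulus at 37°C. To limit dilution, each sterile gel will receive one volume of 10× PBS per 19 volumes, then one volume of concentrated cells per 20.

The main contrast will be the within-donor difference in positive fraction between phosphate and carboxylate. We will also report fluorescence intensity, directly measured day-six viability, and each donor's unstimulated and M-CSF/IL-4 controls.

The expected advantage rests on one wood-derived material and few donors, so this contrast must confirm it for cotton. CD163 and IL-1β will be measured too, since CD206 alone does not establish an anti-inflammatory response.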